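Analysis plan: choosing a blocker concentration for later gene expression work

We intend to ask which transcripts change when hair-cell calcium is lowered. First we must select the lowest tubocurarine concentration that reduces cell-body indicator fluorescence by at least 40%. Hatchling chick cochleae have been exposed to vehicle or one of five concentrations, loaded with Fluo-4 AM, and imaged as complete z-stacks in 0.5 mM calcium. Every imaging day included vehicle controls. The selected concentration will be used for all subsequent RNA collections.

The choice of dose will rest on fluorescence from the basal half of the soma. The apical half holds dye that is apparently confined to organelles and remains bright during block. Including it gives a ratio of f + (1 − f)r, where f is the trapped share of control signal and r is the cytosolic ratio. If f is one half, our 40% criterion would demand an 80% cytosolic decrease. We could then choose an excessive dose or reject every concentration.

We will view unsaturated cells in longitudinal reslices and use intensity profiles from vehicle and treated tissue to locate the puncta. Boxes will extend from mid-soma to just within the basal pole, with the upper boundary lowered for all doses if puncta cross it. Extruding, intensely bright cells and cells with splayed bundles will be excluded.

Mean box intensities will be divided by that day's vehicle mean and averaged per cochlea. We will select the lowest concentration whose average ratio is 0.60 or less. This threshold describes fluorescence and does not imply a 40% fall in calcium concentration.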